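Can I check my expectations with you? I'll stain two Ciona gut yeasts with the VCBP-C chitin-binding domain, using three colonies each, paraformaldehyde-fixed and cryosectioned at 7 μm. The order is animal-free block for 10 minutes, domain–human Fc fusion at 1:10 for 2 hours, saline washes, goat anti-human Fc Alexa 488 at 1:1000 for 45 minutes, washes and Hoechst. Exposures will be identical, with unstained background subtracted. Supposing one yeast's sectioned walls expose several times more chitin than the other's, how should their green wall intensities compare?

The signal begins with chitin, which is insoluble and stays in the wall through fixation, sectioning and washing. Some remains hidden beneath mannan and glucan, but the comparison already concerns exposed chitin. The fusion protein then binds those sites, and its two binding domains help it survive the washes. A thin section is unlikely to deplete either this probe or the secondary antibody, so more sites should retain more Alexa 488.

The Fc or secondary could also stick directly to the wall, and subtracting unstained background would remove only autofluorescence. However, such sticking would have to rival the specific signal and favour the chitin-poor yeast to erase a severalfold difference. That is unlikely with blocking, washing and a secondary at 1:1000. A small shared background would merely compress the ratio, and an Fc-only section with secondary would measure it.

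The yeast exposing more chitin should therefore show clearly brighter green walls, probably by severalfold, though not necessarily in exact proportion. Mean intensity should be measured over comparable wall outlines, with bud scars treated consistently and the common exposure set so that the brighter yeast does not saturate the detector.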